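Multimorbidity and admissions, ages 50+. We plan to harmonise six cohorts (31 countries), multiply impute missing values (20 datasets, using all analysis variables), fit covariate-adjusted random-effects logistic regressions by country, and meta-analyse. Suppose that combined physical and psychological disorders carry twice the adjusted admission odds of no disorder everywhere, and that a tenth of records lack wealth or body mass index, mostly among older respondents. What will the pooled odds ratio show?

Multiple imputation fills each gap with plausible values drawn from its relationships with the observed variables, then combines the analyses so that uncertainty about those values enters the standard errors. It works when missingness can be explained by information in the imputation model. Here the gaps cluster among older respondents, who also have more disorders and admissions, but age, disorder status and admission are all in that model, so this pattern is accounted for.

Bias could remain if missingness depended strongly on the unrecorded wealth or body mass index itself. Even then, only a tenth of records are affected, and only in adjustment covariates, so the leftover confounding should be slight. Twenty datasets are adequate for this much missing information.

Each country's regression therefore estimates the same underlying log odds ratio, about 0.69, and the meta-analysis averages out much of their sampling error. The pooled odds ratio will be close to 2, with little heterogeneity beyond chance and a confidence interval only marginally wider than complete data would give.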